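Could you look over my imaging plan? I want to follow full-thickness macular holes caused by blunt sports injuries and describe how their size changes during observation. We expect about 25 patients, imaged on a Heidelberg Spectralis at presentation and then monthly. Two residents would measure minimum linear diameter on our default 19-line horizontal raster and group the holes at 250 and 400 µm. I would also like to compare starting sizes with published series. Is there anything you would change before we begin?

Yes, add a centered radial scan at every visit. In primary holes, your default raster reads about 50 µm smaller on average than radial scans and changes the size group for about one in five. The shortfall isn't established for traumatic holes, but the extra scan costs little, and the likely causes, missing the long axis or the center, could apply to yours too.

Here is the plan I would follow.

1. Acquire 24 radial sections, manually centered on the hole. A fixation target for the other eye is one workable way to steady the gaze. Reject and repeat decentered scans.

2. Go through all the sections and choose the one where the hole is widest, whatever its angle.

3. In that section, measure the narrowest gap parallel to the pigment epithelium, avoiding any operculum. The 1:1 µm display is a suitable view for this.

4. Keep taking the raster as well, and store its diameter in a separate column. Record the mode with every value, and calculate change only between scans of the same mode, so that a switch of pattern cannot pass for growth or shrinkage.

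5. Have an experienced reader supervise the residents. Expect broadly similar repeatability from both patterns, with less experienced readers less repeatable on each. Readers can differ by up to about 60 to 80 µm, and close agreement between your two would not exclude a bias in the scan they both read.

6. If a visit yields only a raster, report its raw value and flag a hole just below either cutoff as possibly larger. Don't fill the gap by adding 50 µm, because the difference varies widely and no fixed correction has been validated.

Use the radial values for your own size groups and time courses, and use the horizontal column when comparing with any series that measured horizontally.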